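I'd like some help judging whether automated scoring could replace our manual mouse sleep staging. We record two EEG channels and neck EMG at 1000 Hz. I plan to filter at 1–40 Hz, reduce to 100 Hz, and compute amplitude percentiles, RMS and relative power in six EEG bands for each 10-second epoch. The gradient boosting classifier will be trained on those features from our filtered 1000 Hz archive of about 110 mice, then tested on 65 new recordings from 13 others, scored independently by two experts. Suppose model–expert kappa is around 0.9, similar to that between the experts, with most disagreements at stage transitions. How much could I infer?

The main question is whether features calculated at 100 Hz mean the same thing as those learned at 1000 Hz. Sampling at 100 Hz represents frequencies up to 50 Hz, and both datasets have already been filtered to 40 Hz. Only the attenuated tail above 50 Hz can alias, while the delta and theta rhythms that drive staging lie far below it. Each epoch retains 1,000 samples and the same underlying 0.1 Hz frequency resolution. RMS, amplitude percentiles and relative power do not scale with sample count, so they should shift by a few percent at most, provided spectral windows are matched in seconds. Differences between stages are often severalfold. Any damaging mismatch would also lower agreement in this test, rather than flatter it.

The 40 Hz cutoff does discard much of the EMG power, which could blur quiet wake and REM. However, training and test data lose the same band, and the remainder still tracks muscle tone. REM occupies only roughly 5–10% of the time, so overall kappa could conceal some weakness. Still, kappa of 0.9 implies only about 5–6% disagreement. With most of that at transitions, there is little room for wholesale loss of REM bouts, and the confusion matrix will show this directly. Transition disagreements are expected because a 10-second epoch can contain two states.

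The supposed result would support the conclusion that the model, running at 100 Hz, scores new mice about as well as a second expert. It could reasonably replace routine manual staging for comparable animals on this setup, with stage-specific agreement reported and occasional spot checks. The evidence covers 13 independent mice, so different hardware, or drugs and genotypes that markedly alter the EEG, would need their own check. Retraining at 100 Hz is not required.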